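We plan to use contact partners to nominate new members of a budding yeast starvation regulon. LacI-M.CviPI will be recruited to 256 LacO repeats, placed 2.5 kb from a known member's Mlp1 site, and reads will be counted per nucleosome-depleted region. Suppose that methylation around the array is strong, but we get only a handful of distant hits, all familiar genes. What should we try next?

**Best answer:** You would be searching widely with a detector fastened close to an anchor. A detector on a short lead probably meets the same few neighbours repeatedly and seldom reaches anything else. It can still mark its immediate surroundings perfectly well, so it looks healthy.

Your detector is the enzyme-loaded array, and its lead is the chromatin running to the nuclear pore at the Mlp1 site. You would tend to recover only the closest partners, and might decide that there were no more candidates to find. Strong local methylation would not establish long-range sensitivity.

Move the array next. Within about 3 kb of a pore site, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb. Aim for 7–9 kb, making sure that the move doesn't bring you beside another Mlp1 peak. Don't go much farther, because partners increasingly lie away from pore sites. Induce weakly for about two hours, call gains against an enzyme-only strain, and take only the strongest hits that appear on starvation as candidates for expression testing, because most of the added contacts will probably be general pore neighbours rather than regulon members.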